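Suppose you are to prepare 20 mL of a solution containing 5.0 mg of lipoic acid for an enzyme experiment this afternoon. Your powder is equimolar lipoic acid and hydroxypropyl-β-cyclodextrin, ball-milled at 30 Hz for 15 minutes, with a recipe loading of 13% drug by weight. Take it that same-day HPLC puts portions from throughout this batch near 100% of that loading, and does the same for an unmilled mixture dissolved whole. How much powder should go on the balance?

Start from what a weighed portion contains. If its mass is m, the recipe loading is L, and the fraction of that loading actually present is f, then the drug delivered is m × L × f. A target dose D therefore requires m = D / (L × f).

Weighing by the recipe assumes that f equals 1. That assumption can fail when this pair is milled at 30 Hz on a 1 g scale. The powder can come out roughly a third short of drug while its calorimetry, diffraction and infrared results still suggest a good complex. Such a shortfall is the reason to prefer spray-drying when content is in doubt.

Here, however, f has been measured on the day of use. The unmilled control shows that the assay recovers the drug properly, and agreement among portions shows that the batch is uniform. With f near 1, there is nothing to correct, and adding extra powder would overshoot the dose.

The calculation reduces to 5.0 / 0.13, or about 38.5 mg. Weigh that amount, make it up to 20 mL, and keep your milling procedure.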